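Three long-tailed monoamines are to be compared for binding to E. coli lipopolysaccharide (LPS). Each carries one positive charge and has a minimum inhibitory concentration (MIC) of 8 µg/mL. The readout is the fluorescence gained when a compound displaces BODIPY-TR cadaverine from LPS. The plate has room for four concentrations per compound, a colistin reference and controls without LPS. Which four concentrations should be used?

Dosing widely, up to 128 µg/mL, assumes that displaced probe stays bright, which it may not. Signal gain equals the gain from release minus any renewed quenching. Release can be substantial at a quarter of the MIC. From about twice the MIC, quenching can win, probably within mixed amphiphile–LPS micelles. These need LPS and can form below the compound's own critical micelle concentration, so LPS-free controls miss them. It follows that you should use 1, 2, 4 and 8 µg/mL and compare rising responses at equal molarity. This window rests on few compounds, so confirm that each curve climbs throughout.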